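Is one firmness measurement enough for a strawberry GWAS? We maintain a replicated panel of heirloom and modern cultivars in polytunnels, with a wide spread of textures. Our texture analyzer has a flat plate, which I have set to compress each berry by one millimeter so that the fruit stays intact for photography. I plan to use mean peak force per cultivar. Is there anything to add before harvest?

Yes, add two ratings by hand and treat them as your main phenotypes. Peak force looks more rigorous, but non-destructive compression can miss associations that separate skin and flesh ratings detect, even when it correlates with them. Blending of the tissues is a plausible, untested explanation.

Get your raters together to learn a thumb rub for skin (very fragile to very strong) and a light squeeze for flesh (very soft to very firm), both scored 1 to 9. Use three ripe primary or secondary berries from each plot, ideally with five replicates. Photograph, compress and then rate them, all on picking day.

For each trait, fit `value ~ cultivar + (1|date) + (1|rater)` and take replication-weighted adjusted means into the GWAS.

This has not been established across sites or machines, so verify it yourself. Work out H² = Vg/(Vg + Ve/r) from cultivar variance, residual variance and replicate count, and test genomic prediction on around 100 random 80:20 splits. Stop rating only if the plate does as well on both. Destructive puncture probes are another matter and deserve a try if you can spare fruit.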